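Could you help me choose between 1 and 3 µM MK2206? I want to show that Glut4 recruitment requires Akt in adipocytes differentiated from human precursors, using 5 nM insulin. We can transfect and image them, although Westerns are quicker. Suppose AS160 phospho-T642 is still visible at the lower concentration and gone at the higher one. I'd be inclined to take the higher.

Measure Glut4 recruitment before choosing. In cultured mouse adipocytes at 1 nM insulin, it can be fully blocked while that band persists. Reports from different labs are mixed, so treat overdosing as a risk to test in your human cells.

Express HA-Glut4-GFP, starve of serum for 2 hours, and give vehicle or 0.01, 0.03, 0.1, 0.3, 1 or 3 µM drug for 60 minutes. Continue for 30 minutes with or without your insulin. Fix, stain HA unpermeabilized, and score background-corrected HA/GFP in at least 50 cells per condition. Blot matched dishes for phospho-T642 over total AS160 in the linear range. Subtract basal values and compare the fraction of each response left. If they decline together, Westerns will do for later checks.

Your Akt claim also needs resistant Akt2-W80A to restore recruitment at the selected dose without changing it in vehicle. Its resistance isn't assured above 1 µM. If rescue fails, check expression and try less drug.

Take the lowest concentration that returns recruitment to basal, using 3 µM only if recruitment itself survives 1 µM.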